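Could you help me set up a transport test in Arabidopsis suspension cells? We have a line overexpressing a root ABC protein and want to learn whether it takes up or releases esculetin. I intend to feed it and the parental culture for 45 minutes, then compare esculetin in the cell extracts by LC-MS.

Cellular esculetin levels reflect metabolism as well as transport. In tobacco cells fed fraxetin, the exporter NtPDR3 can raise the free compound while cutting stored glycosides roughly fivefold, which looks like import. That is a reason to check your culture.

Compare fed and unfed extracts for conjugates (162.053 Da extra per hexose). Total the moles of esculetin and any conjugates in cells and in medium, check that both lines give similar recovery, and calculate the cells' share. Take a smaller share, with more outside, as probable export pending independent evidence.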